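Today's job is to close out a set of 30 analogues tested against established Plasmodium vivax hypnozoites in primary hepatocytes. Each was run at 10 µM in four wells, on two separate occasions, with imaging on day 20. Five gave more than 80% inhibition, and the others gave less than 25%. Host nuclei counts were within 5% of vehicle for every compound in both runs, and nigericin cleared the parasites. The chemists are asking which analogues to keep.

The standard move is to advance strong inhibitors and shelve the others, which goes wrong when a dose harms the hepatocytes. Damaged hypnozoites can then go uncleared, and an active compound looks inactive. That would call for lower doses of anything costing roughly 20% of the nuclei.

Here, though, nuclei held steady across replicates and runs, so I have no toxic wells to resolve. I will take the counts at face value, confirm the five hits with duplicate threefold dilution series, and record the other 25 as inactive at 10 µM.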